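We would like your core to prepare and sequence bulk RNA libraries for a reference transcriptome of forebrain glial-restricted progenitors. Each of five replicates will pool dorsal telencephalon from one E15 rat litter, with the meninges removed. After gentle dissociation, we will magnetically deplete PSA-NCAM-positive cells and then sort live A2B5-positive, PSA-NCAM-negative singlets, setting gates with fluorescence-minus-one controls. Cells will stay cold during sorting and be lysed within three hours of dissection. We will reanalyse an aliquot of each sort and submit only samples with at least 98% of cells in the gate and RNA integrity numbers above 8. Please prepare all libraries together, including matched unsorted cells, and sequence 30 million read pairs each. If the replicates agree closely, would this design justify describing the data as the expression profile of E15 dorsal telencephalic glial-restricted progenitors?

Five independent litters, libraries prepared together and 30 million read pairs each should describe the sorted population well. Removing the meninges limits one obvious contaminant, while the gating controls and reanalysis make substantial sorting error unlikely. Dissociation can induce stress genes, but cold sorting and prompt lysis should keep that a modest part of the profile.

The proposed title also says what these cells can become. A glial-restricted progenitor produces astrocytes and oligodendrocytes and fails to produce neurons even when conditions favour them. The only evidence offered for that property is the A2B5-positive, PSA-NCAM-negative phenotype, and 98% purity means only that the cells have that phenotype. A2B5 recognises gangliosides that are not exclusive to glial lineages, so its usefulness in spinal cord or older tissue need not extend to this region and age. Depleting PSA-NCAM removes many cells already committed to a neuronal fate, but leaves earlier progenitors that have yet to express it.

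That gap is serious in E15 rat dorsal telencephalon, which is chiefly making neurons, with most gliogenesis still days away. Limited experimental evidence indicates that newly born neurons themselves pass this gate, and that only about a fifth to a quarter of the fraction is non-neuronal. Nothing in the sorting data would disclose this, although a βIII-tubulin stain on one aliquot would. Five closely agreeing libraries would most likely be five profiles dominated by neurons, so the design cannot support the title.

Because the neurons share the surface phenotype, removing them requires some other difference, and their weak attachment and poor survival in progenitor medium have been reported to serve. The fraction should be plated on fibronectin and laminin in serum-free DMEM/F12 with N2 supplements and 10 ng/mL bFGF, then passaged twice over about a week, discarding floating cells. Lysis should wait until βIII-tubulin is undetectable in a sister culture. Radial glia could survive this selection, so parallel cultures should also yield glia but no neurons under conditions in which unsorted cells make neurons.

The resulting data should be published as a profile of culture-expanded glial-restricted progenitors. How closely that matches their expression in the embryo remains unknown.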